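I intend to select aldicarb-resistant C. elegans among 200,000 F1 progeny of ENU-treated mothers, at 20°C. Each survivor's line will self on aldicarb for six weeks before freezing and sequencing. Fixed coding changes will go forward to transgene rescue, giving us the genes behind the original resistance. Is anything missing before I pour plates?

Look at the six-week wait. Whatever hinders reproduction dwindles in a growing population, so a late sample misrepresents the starting one. In T cell cultures, for instance, late counts understate how much viral DNA originally integrated, probably because cells expressing it are outgrown.

Your vanishing component would be a mutation whose homozygotes die or are sterile. An F1 can resist because it is heterozygous for that and another recessive loss of function. Once the other becomes homozygous and protects alone, the costly partner can probably be purged, leaving your gene list short. Nobody knows how often this happens.

Move the freezing forward to the first brood, and sequence that stock and the parent before any backcrossing. Retain heterozygous changes, including those in essential genes and those below half the reads. Neither true breeding nor rescue by one transgene justifies dropping them.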